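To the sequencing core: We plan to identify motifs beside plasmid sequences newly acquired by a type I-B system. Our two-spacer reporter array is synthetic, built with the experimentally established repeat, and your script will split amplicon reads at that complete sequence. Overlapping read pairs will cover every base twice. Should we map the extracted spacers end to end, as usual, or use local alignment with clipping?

Reply: Sequencing errors are the common concern with strict mapping, but your overlapping pairs will catch most of them.

Spacers cut by software from a tiny array do give us pause. When a program must deduce a repeated unit from few copies, degenerate ones probably lead it to underestimate the length. The unclaimed bases stay on each spacer, inflating mismatches and potentially displacing the flank beyond the PAM.

That requires an inferred repeat, though, and nothing is inferred here. The script removes the whole known sequence, however few copies there are. Clipping would only blur the ends from which you measure. We will map end to end and take the flanks directly.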